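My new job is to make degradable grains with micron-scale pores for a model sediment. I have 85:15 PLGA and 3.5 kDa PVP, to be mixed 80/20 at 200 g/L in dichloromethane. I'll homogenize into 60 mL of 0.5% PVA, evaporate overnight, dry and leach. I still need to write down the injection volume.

My instinct is to use so little that the bath absorbs all the solvent at once. But that takes a processing step to its limit without trying anything milder, and the strongest treatment often undermines its own product. I remember that a heavy ultraviolet dose can reveal fewer bacterial mutants than a light one, probably because too few cells survive.

My heavy dose would be abrupt hardening, which may lock the PVP into very small domains. I'd get submicron pores and be tempted to reject the blend.

Analogy won't locate the optimum, but for this formulation it is known to sit a little above dichloromethane saturation, which is about 1–1.5% v/v. An oil-to-water ratio of 1% is too low, 2–2.5% gives micron-scale pores, and by 3% they are small or gone. I'll write down 1.2 mL. Since that window has little evidence behind it, I'll also try 0.9, 1.5 and 1.8 mL, and pick by SEM before making the stock.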